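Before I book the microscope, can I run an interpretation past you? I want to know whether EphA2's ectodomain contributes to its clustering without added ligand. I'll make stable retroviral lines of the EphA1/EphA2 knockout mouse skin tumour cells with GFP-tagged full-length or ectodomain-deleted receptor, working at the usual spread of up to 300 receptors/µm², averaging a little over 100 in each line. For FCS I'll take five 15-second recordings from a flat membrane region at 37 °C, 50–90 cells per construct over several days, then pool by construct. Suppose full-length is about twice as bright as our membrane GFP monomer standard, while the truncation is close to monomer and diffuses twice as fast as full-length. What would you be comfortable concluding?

I'd be comfortable concluding that the ectodomain promotes EphA2 self-association without added ligand, and that the receptor is mostly monomeric without it at these densities.

My first thought is whether expression could explain it, since a denser receptor associates more and may move more slowly. But full-length would need to be substantially more abundant than the truncation, and your lines cover the same range with about the same mean. With 50–90 cells each, pooling is a fair comparison. The knockout background also means there is no untagged EphA1 or EphA2 diluting the brightness.

Brightness carries the argument. Twice the monomer standard indicates clusters averaging around dimer size, though a mixture of monomers and larger oligomers could give the same value. The faster diffusion of the truncation fits with losing those assemblies. I wouldn't turn that factor of two into a stoichiometry, because membrane diffusion depends only weakly on size and also reflects the ectodomain's other contacts. The design answers your question, so I'd book the microscope.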